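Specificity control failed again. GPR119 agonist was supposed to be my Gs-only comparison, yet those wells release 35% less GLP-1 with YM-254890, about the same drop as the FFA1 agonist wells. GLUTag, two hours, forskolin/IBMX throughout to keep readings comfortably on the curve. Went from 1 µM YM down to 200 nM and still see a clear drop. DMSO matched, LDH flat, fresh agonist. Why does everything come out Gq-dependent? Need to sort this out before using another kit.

Most likely YM is lowering the forskolin/IBMX response that all your wells share. It does this in GLUTag even at 100 nM, so you get a similar drop whichever agonist is present, and lowering the dose won't fix it. Whether this reflects background Gq activity or an off-target action is unclear. Forskolin/IBMX also largely swamps the cAMP signal from GPR119, so that control may be contributing very little.

Before opening another kit, check any existing data or saved supernatants for forskolin/IBMX alone, with and without YM. A drop of about 35% there explains your result. Also check whether either agonist actually raised secretion above forskolin/IBMX alone. If you lack those samples, run just forskolin/IBMX with and without YM in triplicate on spare strips.

For the next full experiment, I'd do the following:

- Leave out forskolin/IBMX except as a positive control. Test vehicle, GPR119 agonist and FFA1 agonist, each with and without 200 nM YM after a 30 minute pretreatment.
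- Get onto the curve by diluting samples less, halving the collection volume if the cells stay covered, or seeding more cells. If you still need a stimulus, try 300 nM PMA, since forskolin alone may have the same problem. Confirm that YM spares the PMA response and that both agonists still add to it, as PMA activates protein kinase C and could mask part of the FFA1 effect. Otherwise, pilot 50 mM KCl.
- Compare each agonist with its matching vehicle or YM baseline, using both increment and fold change. You expect the FFA1 response to shrink while the GPR119 fold response largely survives. If FFA1 blockade is partial, return to 1 µM.

If YM still removes a real GPR119 response, measure cAMP. Intact cAMP suggests that secretion needs Gq tone downstream or that your agonist has another target, which an unrelated GPR119 agonist would help distinguish. Reduced cAMP suggests crosstalk or an effect of YM on Gs signaling, so compare FR900359. Either way, cAMP and IP1 are cleaner readouts of coupling than secretion.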